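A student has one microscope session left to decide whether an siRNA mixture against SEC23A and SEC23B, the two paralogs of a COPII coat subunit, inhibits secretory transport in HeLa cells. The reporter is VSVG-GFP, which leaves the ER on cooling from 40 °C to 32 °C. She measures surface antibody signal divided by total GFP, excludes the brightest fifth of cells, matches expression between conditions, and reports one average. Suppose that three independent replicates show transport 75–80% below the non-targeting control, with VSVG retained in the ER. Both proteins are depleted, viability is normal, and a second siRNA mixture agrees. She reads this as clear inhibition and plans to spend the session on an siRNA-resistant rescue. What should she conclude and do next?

Let's see whether anything other than blocked transport could give her that number. My first thought is the single average. VSVG load can affect export, and a mild defect might appear only at certain expression levels, so trimming and pooling could hide it. But she has a 75–80% reduction, so nothing has been missed. Could expression differences have created it instead? She matched expression between conditions and normalized to total GFP, which makes that unlikely. Even a completely normal brightest fifth would leave a severe defect in most cells.

Could the antibody simply be failing to see protein that reached the surface, or could VSVG be arriving and then being internalized? Neither explains why the GFP remains in the ER. That is separate evidence from the surface stain, and it puts the block exactly where losing the inner COPII coat should put it.

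Paralog compensation would weaken the effect, and she has depleted both proteins anyway. Dying cells secrete poorly, but viability is normal. An off-target effect is harder to exclude absolutely, though two mixtures, assuming their sequences differ, would have to produce the same defect by accident. Prolonged depletion might also stress the ER and impair VSVG folding, but that would still be a consequence of losing SEC23, and would only refine the mechanism.

So would the last session be better spent on a time course or an expression series? Those could distinguish delay from arrest, or show dependence on cargo load, but neither is likely to change her answer. Rescue addresses the small remaining doubt about specificity. As far as I know, the paralogs overlap substantially in function, so restoring one should recover much of the transport. Partial recovery would be unsurprising, and a failure could reflect the construct's expression without overturning three replicates.

I'm very confident in her reading. She should conclude that depleting SEC23A and SEC23B together strongly inhibits VSVG transport out of the ER in these cells, and use the session for the siRNA-resistant rescue as planned.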